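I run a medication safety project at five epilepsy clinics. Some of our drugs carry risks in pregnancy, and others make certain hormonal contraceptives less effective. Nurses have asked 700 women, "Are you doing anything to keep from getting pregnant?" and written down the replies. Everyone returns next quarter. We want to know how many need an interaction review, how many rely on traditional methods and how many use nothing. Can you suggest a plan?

Collect the histories again before classifying anyone. An open question can miss substantial modern use, including the implants that matter for your interaction review. In some settings, naming implants and injectables doubles their reported use. The reasons are uncertain, though a device fitted years ago may simply not come to mind.

1. Set the categories in advance. Count withdrawal and periodic abstinence as traditional, and include condoms, emergency contraception and lactational amenorrhea among modern methods.

2. Ask your open question privately, specifying the past month.

3. Describe every method she has not mentioned, and ask whether she used it in that month. This step matters most. Include long-acting methods, women who said no and women who have already named something.

4. Keep volunteered and prompted responses in separate columns.

5. At both stages, calculate the shares using only modern methods (M), only traditional methods (T), both (C) and neither, applying weights if you sampled patients unequally.

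6. Report percentage-point gains under both counting rules, choosing the primary one beforehand. The modern gain is always ΔM + ΔC. Expect it to exceed the traditional gain under most-effective-method coding, which is ΔT. It can also rival the any-use traditional gain, ΔT + ΔC. For interaction reviews, retain every method each patient reports.

7. Confirm that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the earlier and later categories to distinguish newly identified users from women adding a method.

8. Inspect each method by clinic. Where implants or injectables jump, compare nurses and ask for insertion or injection dates, since prompting may also produce false reports.

These expectations come from selected survey populations, and other investigators' results are mixed. Pilot the questions at each clinic to learn whether the pattern holds for your patients.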